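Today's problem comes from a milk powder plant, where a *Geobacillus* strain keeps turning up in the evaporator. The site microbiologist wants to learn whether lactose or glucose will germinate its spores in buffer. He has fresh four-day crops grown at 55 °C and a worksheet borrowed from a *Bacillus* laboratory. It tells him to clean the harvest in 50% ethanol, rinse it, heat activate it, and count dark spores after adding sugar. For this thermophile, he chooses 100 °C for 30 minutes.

Activate with ethanol or with heat, and use only one. He can give the spores an hour in 50% ethanol at 25 °C followed by four water washes. Alternatively, he can clean them in water alone, boil them for 30 minutes and put them on ice.

Why depart from the worksheet? It treats ethanol as mere cleaning, but in these organisms ethanol also activates. Add the boil afterward, and spores that would nearly all have germinated may barely respond. Rinsing in between does not protect them, and the mechanism is unsettled. He could wrongly conclude that his strain ignores both sugars.

This rests on only a few strains, so he should check his own. He splits three independent crops four ways: no treatment, ethanol, heat, and ethanol then heat. Each portion is incubated at 55 °C with and without 100 mM glucose, and he scores 100 to 150 spores at zero and four hours, counting grey and dark ones as germinated. He then tests lactose using a single treatment that worked. What happens in milk itself would need a separate test.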